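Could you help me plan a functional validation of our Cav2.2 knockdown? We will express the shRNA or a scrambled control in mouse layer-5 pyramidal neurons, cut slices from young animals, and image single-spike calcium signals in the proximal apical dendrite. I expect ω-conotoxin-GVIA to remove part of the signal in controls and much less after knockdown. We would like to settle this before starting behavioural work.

The standard test treats the conotoxin-induced loss as N-type influx, but that requires a constant spike. In these dendrites, N-type block removes BK potassium channel activation, the spike widens, and calcium goes up by roughly a quarter. Your controls could appear to have no N-type influx to knock down.

Start with scrambled cells, since groups using other preparations have obtained different results. Measure spike height and width at the calcium imaging site before and after conotoxin or vehicle, then do likewise in knockdown cells.

Next, even if calcium fell or stayed level, take fresh cells from both groups and block BK with local 1 μM iberiotoxin. Record calcium, add 1 μM ω-conotoxin-GVIA, and calculate 1 − (signal in both drugs)/(signal in iberiotoxin).

Expect controls to lose about a fifth. Effective knockdown should reduce that loss. Because it reflects entry during a broadened spike, report it as the conotoxin-sensitive fraction under BK block, without converting it into a normal share or a knockdown percentage.

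Proceed to behaviour if that fraction is clearly smaller after knockdown and an independent expression measurement agrees.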